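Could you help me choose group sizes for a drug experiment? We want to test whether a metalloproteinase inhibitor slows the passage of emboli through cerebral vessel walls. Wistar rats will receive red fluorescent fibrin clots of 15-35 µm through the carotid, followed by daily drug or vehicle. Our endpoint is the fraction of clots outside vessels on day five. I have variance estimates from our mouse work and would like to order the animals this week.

Change the endpoint before calculating group sizes. Rats can clear such clots from both vessels and parenchyma within a day, so by day five your fraction could be undefined in both arms. Mouse estimates will not help, because clots last for days there.

1. Pilot your clots in untreated rats, collecting immediately and at 1, 3, 6 and 24 hours. These times are untested suggestions, and the rat evidence is thin. The first group checks that the label survives processing.

2. Include a small, known number of green polystyrene beads in each injection. Exclude brains with few or no beads as failed deliveries.

3. Count both colors in the same sections. The fraction remaining is the clot-to-bead ratio at each time divided by the immediate ratio. Fragmentation can inflate it.

4. Choose a time when enough clots remain to score, and calculate group sizes from the extravasation and variability you see then.

If clots vanish before any measurable crossing, test the inhibitor on 15-25 µm beads. Expect roughly half to be leaving or outside vessels after a week without treatment. That result would apply to non-degradable particles only.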